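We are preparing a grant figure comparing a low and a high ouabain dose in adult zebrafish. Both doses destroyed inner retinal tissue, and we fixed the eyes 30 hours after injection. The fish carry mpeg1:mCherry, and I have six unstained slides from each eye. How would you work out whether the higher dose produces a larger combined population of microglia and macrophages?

Most people would count mCherry-positive cells, but this early after a lesion that leaves out many apparent macrophages, however complete the labelling is in healthy eyes. The omission may also differ between your doses. Instead, immunostain for L-plastin, add DAPI, and include every labelled cell with an intact nucleus, red or otherwise. Compare the doses as cells per 100 µm of retinal length. For each dose, reserve one slide for Mpx and another for H&E. Scarce neutrophils and predominantly macrophage morphology will justify treating your totals as approximately microglia plus macrophages.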